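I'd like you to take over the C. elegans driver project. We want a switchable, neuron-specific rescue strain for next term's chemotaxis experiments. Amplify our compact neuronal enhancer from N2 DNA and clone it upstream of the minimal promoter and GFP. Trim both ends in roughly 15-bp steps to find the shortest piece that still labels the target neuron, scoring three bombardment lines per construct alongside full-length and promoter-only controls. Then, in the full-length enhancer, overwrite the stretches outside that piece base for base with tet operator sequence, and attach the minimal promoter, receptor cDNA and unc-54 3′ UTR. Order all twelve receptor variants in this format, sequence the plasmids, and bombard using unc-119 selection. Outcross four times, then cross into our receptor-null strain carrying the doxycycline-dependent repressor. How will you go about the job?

Let's draw the trimmed reporter beside the final rescue construct and ask whether the first predicts the second. Trimming identifies a piece that is sufficient when it sits next to the minimal promoter, with vector sequence on its other side. The rescue construct puts that piece back at its original distance and surrounds it with tet operators. None of our planned reporters tests that arrangement.

Several other worries are already covered. Bombardment varies insertion site and copy number, but three lines per construct should expose an odd pattern. The promoter-only control reveals background expression, sequencing catches rearranged operator repeats in the plasmids, and outcrossing removes most unlinked damage. The unc-54 3′ UTR works in neurons.

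The overwriting is less secure. Replacing bases one for one preserves the native spacing, but deletion never showed that the flanks were dispensable at that spacing. A short core might work beside the promoter yet need flanking activator sites when farther away. Operator repeats and their junctions can also create binding sites, alter nucleosome placement or encourage silencing. We could therefore lose expression or gain it in other neurons, even without repressor. All twelve variants would share the defect, and after months of crossing, failed rescue could look like a property of the receptors. The same untested layout must also let bound repressor shut transcription off.

I would clone and trim as you describe, then add one checkpoint before ordering the variants. We would build the exact operator-substituted enhancer with GFP and score three lines against the full-length reporter, checking neuron specificity and then switching in the repressor background with and without doxycycline. If it passes, we order all twelve, sequence, bombard, outcross and cross as planned. If it fails, we reposition the operators and retest that single construct. The design may well work, but I am fairly sure the risk of losing all twelve strains justifies a delay of roughly six to eight weeks.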